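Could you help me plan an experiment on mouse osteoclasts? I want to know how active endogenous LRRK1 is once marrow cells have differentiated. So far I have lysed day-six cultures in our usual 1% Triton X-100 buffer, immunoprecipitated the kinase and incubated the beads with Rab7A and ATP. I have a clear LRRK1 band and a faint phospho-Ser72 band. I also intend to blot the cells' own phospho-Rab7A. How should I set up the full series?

Your phospho-Ser72 band reflects both how much kinase you captured and how much activity survived extraction. LRRK1 comes down well from Triton lysates but has low activity, so osteoclast enzyme may be more active than it appears.

Begin with a pilot, since the evidence for this is limited and comes from overexpressed protein in HEK293 cells. Lyse matched cultures on ice in either Triton or 0.3% (w/v) CHAPS. Digitonin at 1% also preserves activity, but costs more. Wash the beads without Triton, twice in HEPES buffer with 500 mM NaCl, once with 150 mM NaCl and once in kinase buffer.

Assay for 30 minutes at 30 °C with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate, alongside recombinant LRRK1. Calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal. If CHAPS brings this value nearer the recombinant one, use it throughout the series.

For cellular phospho-Rab7A, keep separate wells in Triton. The milder detergents extract only about half as much Rab7A, so raw bands cannot be compared between buffers.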